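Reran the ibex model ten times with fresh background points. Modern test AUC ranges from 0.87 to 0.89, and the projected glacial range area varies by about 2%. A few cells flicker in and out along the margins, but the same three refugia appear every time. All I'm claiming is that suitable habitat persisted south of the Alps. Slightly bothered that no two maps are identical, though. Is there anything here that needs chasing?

No, nothing needs chasing. Each run draws different background points, so each fits a slightly different model, and cells close to the threshold fall on either side of it. An AUC spread of 0.02 and an area spread of about 2% are small, and my claim rests on the refugia, which appear every time. Ten runs are enough for that.

For the figure, I'll average the ten continuous suitability maps and apply the same threshold rule as before. A supplementary map showing how many runs classify each cell as suitable will display both the stable cores and the flickering margins. I'll save the background points, settings and package versions with the outputs, and set a recorded seed for each future replicate so that the maps can be regenerated exactly. More runs or a larger background sample would only be worthwhile if I wanted to argue about a precise boundary or a narrow corridor between refugia.

The text can say: "Across ten runs with independently drawn background points, modern test AUC ranged from 0.87 to 0.89 and projected glacial range area varied by about 2%. The same three refugia were recovered in every run." I'll describe that as robustness to background sampling, since that is what I varied, and keep the conclusion as it stands, that suitable habitat persisted south of the Alps. Time to write it up.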